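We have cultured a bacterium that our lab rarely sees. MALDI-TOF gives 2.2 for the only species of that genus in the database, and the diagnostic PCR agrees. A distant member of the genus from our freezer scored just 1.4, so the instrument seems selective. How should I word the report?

Report the genus, noting the species as presumptive. A close sister species with no database entry can share enough peaks and primer sites to pass both tests, even when your distant strain clearly fails.

To name the species, require that the isolate fall within its cluster in a *groEL*, *recA* and *gyrB* tree containing type strains and confirmed isolates. Resolve doubts by average nucleotide identity to the type strain, using the 95–96% boundary.

Experience varies between labs, so challenge both of your tests with a confirmed strain of the nearest relative.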